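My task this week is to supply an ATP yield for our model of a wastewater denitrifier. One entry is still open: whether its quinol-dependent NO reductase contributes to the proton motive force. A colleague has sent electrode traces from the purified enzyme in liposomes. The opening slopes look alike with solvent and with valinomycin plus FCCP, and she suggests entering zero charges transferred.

The usual reasoning takes unchanged activity after ionophores to mean no charge movement, but it assumes that the ionophores leave the enzyme alone. Valinomycin can inhibit a quinol-dependent reductase enough to erase a modest stimulation. I could be deleting a real energy source from the model.

I do not know whether our enzyme is susceptible, so I need rates in detergent, where there is no gradient to release. I will request valinomycin, FCCP, both together and solvent, at her doses and with her donor. If FCCP divided by solvent comes out near 1, we use FCCP alone on fresh vesicles. Otherwise we screen CCCP. Rescaling her old numbers would be rough at best, since micelles and membranes take up these compounds differently.

Opening slopes also worry me, because abundant NO can preferentially inhibit uncoupled turnover. I want separate, complete traces, with uncoupled divided by coupled rate at a shared low concentration, say 7 µM.

Until then the entry stays undetermined. Even clear stimulation would not tell me how many charges move.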